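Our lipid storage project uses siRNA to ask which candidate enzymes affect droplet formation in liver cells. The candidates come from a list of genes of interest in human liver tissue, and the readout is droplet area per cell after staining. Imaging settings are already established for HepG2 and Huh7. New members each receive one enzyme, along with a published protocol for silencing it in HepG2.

Transfect only a line shown to express your enzyme, whatever the protocol used.

1. Obtain control RNA-seq samples for both lines from several unrelated studies, because a published knockdown does not establish abundance.
2. Express the enzyme's value per million of the protein-coding total, checking that TBP is well detected so that zeros mean something.
3. Change lines if values stay below roughly one, because any droplet change would probably be off-target.
4. Confirm raw qPCR signal and protein in our stock under assay conditions, because those cells have the final say.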